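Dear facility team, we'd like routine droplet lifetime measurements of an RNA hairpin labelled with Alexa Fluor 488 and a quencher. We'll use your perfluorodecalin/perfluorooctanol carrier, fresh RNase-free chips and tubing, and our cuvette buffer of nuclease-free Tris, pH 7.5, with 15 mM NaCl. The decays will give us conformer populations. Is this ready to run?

Degradation is the usual fear with RNA, but your clean chips, tubing and buffer address it.

What remains untested is the move from bulk solution to compartments with a great deal of surface. Molecules can behave differently at a boundary, under conditions that seem entirely innocent in a larger sample.

In our carrier, a fluorescein/dabcyl DNA hairpin gives distorted decays at low salt, probably through the oil interface, although its cuvette decay ignores salt. Raising the salt cures that. With your RNA and dye this is only a suspicion, but a distortion in either direction would become false conformer populations.

Please book a pilot first, starting at 150 mM NaCl in all aqueous inlets. Bring a cuvette sample in the same buffer, since salt may also alter RNA folding. Matching lifetimes and amplitudes would clear you to proceed. Otherwise, we'll increase salt in both formats. If your question requires 15 mM, we'll try a better-passivating surfactant and repeat the comparison there.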